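A modified base can give bands in chemical footprinting where the base it replaces gives none. Enzymatically made aptamer DNA carrying 5-aminoallyl-dU, an amine-bearing analogue, in place of thymine is cleaved at modified residues in both the formic acid/piperidine and the dimethyl sulfate (DMS)/piperidine reactions. The mechanism is unknown, including whether hot piperidine alone is enough. This breaks the usual reading of the gel, in which the formic acid ladder marks A and G, DMS marks mainly G, and thymine positions are gaps in both.

The trap is to treat the analogue as thymine when counting bands. If you number bands in order, each aminoallyl-dU band counted as a purine shifts every later assignment. Because these bands appear in both lanes, they carry the usual signature of guanine, and agreement between the ladder and the DMS lane will not expose the mistake. When mapping a G-quadruplex, you could take such a band beside a protected G-tract for an exposed guanine, or place the protection on the wrong residues.

A workable approach is to assign ladder bands to A, G and aminoallyl-dU, and DMS bands to G and aminoallyl-dU. Run a ladder made from the same modified strand, and use the known sequence to tell guanines from modified positions. Mark the aminoallyl-dU bands separately and call protection only at guanines. It isn't established how strong the extra bands are or whether every modified site gives one, so allow for a band at each without forcing the count to match.

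Read this way, the footprint remains usable, and G-tracts protected in 50 mM KCl relative to 50 mM LiCl can still be mapped. Conditions that work are 2 μl of 10% DMS added to a 20 μl sample for 2 minutes at room temperature, then quenching, precipitation and 1 M piperidine at 90 °C for 30 minutes.

To check your own strand, take it and the same sequence made with thymine through DMS/piperidine in lithium buffer, and run them in adjacent lanes. Look for extra bands at substituted positions in the modified strand, comparing patterns rather than exact heights on the gel, because the modification can shift fragment mobility.

How far this extends to other sequences, cleavage conditions, chemically synthesised or mirror-image strands, or other base modifications isn't established, so don't assume that those cases give no extra bands. For unmodified DNA, the usual reading is fine. For DNA containing 5-aminoallyl-dU, expect bands at modified positions in both lanes, and mark those positions on your sequence before assigning any guanine.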